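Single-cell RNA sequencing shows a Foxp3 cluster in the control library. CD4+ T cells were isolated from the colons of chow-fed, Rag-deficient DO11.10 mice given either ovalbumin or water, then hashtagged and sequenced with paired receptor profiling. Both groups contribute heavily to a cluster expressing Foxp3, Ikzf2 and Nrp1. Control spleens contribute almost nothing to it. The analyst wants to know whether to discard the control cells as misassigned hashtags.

Keep the cells while you investigate, because they may be real. In this strain, Tregs can make up a larger share of intestinal CD4+ T cells than in wild type without any ovalbumin exposure. The thymus has essentially none and the spleen very few, so a clean spleen cannot validate a zero in the colon. Food or microbial antigens probably cross-react with the receptor where TGF-β and retinoic acid favor conversion. Filtering these cells out would exaggerate the treatment effect.

Work through these checks in order.

1. After routine hashtag and doublet checks, confirm that the cells carry the transgenic receptor. Varied endogenous chains should prompt Rag genotyping, since Rag-sufficient mice can make thymic Tregs.
2. Stain separately processed, untreated mice for Foxp3 protein in every tissue you sequenced. This is the decisive check, because it does not depend on hashtags. The background rests on limited evidence and is not seen consistently across labs, so it needs local confirmation.
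3. Examine the thymus directly. Ikzf2 and Nrp1 encode Helios and Neuropilin-1, and neither establishes thymic origin here. Treg-specific DNA demethylation does not either, and frequent CD101 expression is only a supporting clue.
4. Compare chow with purified casein diet, preferably begun before weaning. A receptor-positive population that is missing from the thymus and shrinks on purified diet fits a gut background. It need not disappear.
5. Reanalyze treated samples against controls from the same tissue and base diet. Obtain absolute numbers by flow cytometry with counting beads, since the number of sequenced cells mostly reflects loading.
6. If you need to claim new conversion, deplete existing Tregs through a Foxp3-driven diphtheria toxin receptor and verify their loss before feeding. You can instead follow sorted naive Foxp3-negative cells in congenic hosts.
7. If you need to claim tolerance, perform an antigen challenge. Mice with this background can still develop ovalbumin-driven inflammation.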